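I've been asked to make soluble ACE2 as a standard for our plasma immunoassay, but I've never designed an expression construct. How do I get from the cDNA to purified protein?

I'd express human ACE2 residues 1–740 with a C-terminal His tag in suspension HEK293 cells, which give human-type glycosylation. This keeps the native signal peptide, removes the membrane anchor, and covers the region shed into plasma. The shorter 1–615 version is less prone to tag clipping, but use it only if both assay antibodies bind within it. Avoid Fc fusions, which can distort immunoassay responses.

Since your standard needn't be active, consider including the mutation T371W, which blocks the substrate pocket. ACE2 is a carboxypeptidase and can trim off its own C-terminal tag in insect cultures, though this may matter less in HEK293. If you use the mutant, confirm that your antibodies recognize it and wild type equally.

Use a CMV vector such as pcDNA3.4, with a Kozak sequence at the start codon, then the ACE2 fragment, a short flexible linker, an eight-histidine tag and a stop codon. Amplify the fragment from your cDNA and insert it by Gibson assembly, or order the finished plasmid. Sequence it fully and prepare low-endotoxin DNA.

Transfect 100 mL of Expi293F cells at 3 million/mL with 1 µg of DNA per mL, following the ExpiFectamine protocol, and shake at 37 °C in 8% CO2. Harvest the medium after four or five days. This should give roughly a milligram or more, enough for thousands of standard curves. Adherent HEK293T cells with PEI also work if you lack a shaker, although yields are lower.

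Centrifuge and filter the medium, then dialyze it into 20 mM HEPES, 300 mM NaCl, pH 7.5, because medium can strip nickel resin. Bind to 1 mL of Ni-NTA, wash with 20 mM imidazole and elute with 250 mM. Finish on Superdex 200 in HEPES-buffered saline to remove aggregates. Expect a band around 100 to 120 kDa on reducing SDS-PAGE, and confirm it with anti-ACE2. If recovery is poor, blot the medium: strong anti-ACE2 with weak anti-His signal suggests tag loss.

Measure concentration by A280 using the mature protein's calculated extinction coefficient, then add 0.1% BSA and freeze single-use aliquots at −80 °C. Check spike recovery in plasma and confirm that diluted plasma runs parallel to your standard curve. It's worth buying a small vial of commercial ACE2 as a cross-check, and if you only need micrograms, buying the standard outright will be cheaper.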